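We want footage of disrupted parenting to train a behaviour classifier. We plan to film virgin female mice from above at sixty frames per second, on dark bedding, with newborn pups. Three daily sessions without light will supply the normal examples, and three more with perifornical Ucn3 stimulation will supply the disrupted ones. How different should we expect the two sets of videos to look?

Your two conditions are separated by experience as well as by treatment. When subjects get better at something each time they are observed, a treatment applied last meets the behaviour at its most established, and may hardly shift it. Your mice will have had three rounds of childcare before the laser comes on. I would expect much of the "disrupted" footage to show competent parenting, perhaps smoother than on day one. The classifier could learn to recognise experience while you believe it is recognising suppression.

Even a single unstimulated first meeting with pups can leave a virgin caring for them despite later Ucn3 activation. She probably learns enough to withstand it, though that explanation is unproven and the evidence for the effect is small.

To get useful footage, start with females that have never met pups and film ON, OFF, ON on successive days. Put fluorophore controls through exactly the same sequence and illumination. Limit each recording to five minutes with two pups, and intervene immediately if one is bitten. The first session may show little difference. Expect the clearest contrast in the second ON session, when controls should have improved and stimulated females worsened. Draw both sets of examples from that session, and label them by the behaviour actually seen.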